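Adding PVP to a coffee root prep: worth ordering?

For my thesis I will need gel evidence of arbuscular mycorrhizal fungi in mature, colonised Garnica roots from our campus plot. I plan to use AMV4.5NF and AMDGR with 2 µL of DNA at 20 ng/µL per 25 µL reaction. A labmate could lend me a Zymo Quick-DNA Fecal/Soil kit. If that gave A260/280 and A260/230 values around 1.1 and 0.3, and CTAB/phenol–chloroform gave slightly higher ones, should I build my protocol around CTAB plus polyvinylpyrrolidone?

Most people would pick the better-reading CTAB prep and add polyvinylpyrrolidone. In mature, colonised Garnica roots, though, CTAB extracts fail at your input even with 2% of it, while the kit's extracts give the band at 1.1 and 0.3. Inhibitors could be responsible, or inflated absorbance could lead to over-dilution.

Borrow the kit, load 250 mg of ground root and use its inhibitor-removal filter. With 1 µM of each primer, run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.

Before binning a low-ratio tube, try it neat, 1:10, 1:50 and 1:250, with and without added amplifiable target. Target alone must work, and water must stay blank.

If your own DNA gives nothing and suppresses the added target, clean up or re-extract, diluting further first only if 1:250 still suppresses. If nothing is suppressed even neat, check colonisation and re-extract. If you get a band near 300 bp without added target, sequence one and keep using that extract at that dilution.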